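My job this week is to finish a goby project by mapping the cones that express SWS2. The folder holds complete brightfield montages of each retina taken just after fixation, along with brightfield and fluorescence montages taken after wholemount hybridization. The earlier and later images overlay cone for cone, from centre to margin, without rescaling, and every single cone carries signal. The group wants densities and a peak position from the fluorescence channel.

Counts from hybridized retinas mislead when cones go missing during processing or patches fail to label. That is when I would need a separate, unhybridized retina for the numbers, keeping the probe just to identify the cone type.

Here, though, the overlay accounts for every cone that was present beforehand, at its original spacing, and no single cone is dark. Nothing has dropped out of the count. The fluorescence channel will do, so I will tally positive cells in evenly spaced frames from a random start, convert to cells per mm², and read the peak from the smoothed map.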